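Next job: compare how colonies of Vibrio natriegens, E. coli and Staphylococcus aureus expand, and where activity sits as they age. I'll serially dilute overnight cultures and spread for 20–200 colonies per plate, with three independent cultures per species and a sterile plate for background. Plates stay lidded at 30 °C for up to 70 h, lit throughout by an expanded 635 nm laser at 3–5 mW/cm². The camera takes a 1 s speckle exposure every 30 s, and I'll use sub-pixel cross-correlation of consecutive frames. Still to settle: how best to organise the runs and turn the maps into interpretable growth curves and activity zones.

Let's start with the light, since the colonies sit under it for 70 hours. We deliver 30–50 W/m², and pale agar absorbs little red light. With roughly 10% absorbed and heat loss of about 10 W/m² per degree, we get half a degree of warming at most, too little to reshape this comparison. The cumulative dose is large, around 1,000 J/cm², but it arrives slowly, and bacterial flavins and porphyrins absorb far less at 635 nm than in the blue. Without an added photosensitiser, appreciable inhibition is unlikely. A shaded plate compared at the endpoint would confirm that cheaply.

Next, we should ask whether drying agar or a fogged lid could mimic activity. Drift would have to be as localised as a colony to create false zones. Shrinkage is mostly smooth across the plate, so we can subtract it using nearby bare agar, with the sterile plate setting the noise floor. Prewarming the plates and keeping the lid at chamber temperature should prevent fogging.

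So we can go ahead as planned. We run one species per plate, rotate species order across runs, and fix agar depth and optics. A common medium with enough salt for V. natriegens, such as LB with about 1.5–2% NaCl, will support all three. We favour plates near 20–50 colonies and stop tracking each colony when neighbours approach.

For the maps, we convert local displacements into a magnitude averaged over roughly 20–30 minutes, retaining correlation peak height to flag unreliable fits. We threshold against background and plot outer radius against time, extracting detection time and radial speed, summarised per culture. Averaging in concentric rings then gives a radius-by-time map of activity. We should expect V. natriegens to appear first, S. aureus to stay most compact, and activity to shift from the whole colony to an advancing rim. A quiet centre means less motion, and need not mean dead cells.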